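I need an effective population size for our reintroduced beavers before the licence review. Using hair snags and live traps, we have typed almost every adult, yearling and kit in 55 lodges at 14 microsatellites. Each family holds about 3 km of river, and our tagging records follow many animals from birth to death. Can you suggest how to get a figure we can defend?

Sampling at lodges catches parents with their resident young, so relatives cluster by territory. Thin first-degree pairs only within about 3 km of river, then run COLONY. Wider thinning seems sure to raise effective size (Ne), but can substantially lower it. That warning rests on limited wolf evidence, so compare shorter and longer distances against Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, while k and V are the mean and variance of offspring gaining territories over completed lives. Lodge counts would need their own calibration as a benchmark.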